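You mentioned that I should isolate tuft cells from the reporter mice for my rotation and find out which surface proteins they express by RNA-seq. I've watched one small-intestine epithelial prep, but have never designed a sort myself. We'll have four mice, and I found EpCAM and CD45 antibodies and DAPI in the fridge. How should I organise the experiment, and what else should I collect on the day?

Sort tuft cells and reporter-negative epithelium from each mouse, giving four paired replicates. The negatives let you tell which genes are tuft-enriched.

1. Practise on a spare mouse, book the sorter, and check that the antibody colours suit your reporter. Plan two mice per day.
2. Take the same intestinal segment each time. Fix a centimetre in 4% PFA for validating candidates later.
3. Release epithelium with your lab's EDTA protocol, digest briefly with TrypLE and DNase, and filter at 40 microns. Keep everything cold afterwards, because these cells die quickly.
4. Add Fc block, stain for 20 minutes on ice, wash and add DAPI. Bring unstained and single-colour controls, plus cells from a reporter-negative mouse.
5. Gate DAPI-negative, EpCAM-positive singlets and exclude CD45-bright cells. Tuft cells can express some CD45, so check where your reporter falls. Expect roughly 0.5 to 1% positives.
6. Using a 100 micron nozzle, collect 2,000 to 5,000 cells per population into lysis buffer and freeze on dry ice. Sort a few extra into medium to check purity, and save the flow files.
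7. Prepare all eight low-input libraries together, at about 25 million reads each.

Analyse with mouse as a blocking factor, confirm Dclk1, Trpm5 and Pou2f3 enrichment, and filter against a surface protein list. RNA only predicts surface expression, so confirm your favourites by staining.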